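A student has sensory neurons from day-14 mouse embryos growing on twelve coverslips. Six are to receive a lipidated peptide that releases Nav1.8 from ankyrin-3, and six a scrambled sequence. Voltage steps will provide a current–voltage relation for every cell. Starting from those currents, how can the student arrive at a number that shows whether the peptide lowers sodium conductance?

Stimulate both groups with cAMP after the peptide treatment and just before recording. The need for this follows from what the calculation compares.

At each voltage V, peak current I gives conductance G = I/(V − E), where E is the reversal potential. The plateau of G is the maximum conductance, and in 500 nM tetrodotoxin it mainly represents Nav1.8. Dividing the peptide mean by the scramble mean gives the fraction remaining.

In unstimulated embryonic mouse neurons, that fraction is indistinguishable from one even when anchoring is disrupted. Active and inactive peptides therefore predict the same answer. After cAMP, an active peptide brings it to roughly two thirds, and the predictions separate.

Accordingly, apply each peptide at 30 µM for 24 hours, follow with 250 µM 8-Br-cAMP for 30 minutes at 37°C, and make whole-cell recordings from both groups on the same day. Normalizing to capacitance adds a second variable, which can be higher in stimulated peptide cells and exaggerate the loss, so examine it separately. Use the stimulated ratio as the test of the peptide.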